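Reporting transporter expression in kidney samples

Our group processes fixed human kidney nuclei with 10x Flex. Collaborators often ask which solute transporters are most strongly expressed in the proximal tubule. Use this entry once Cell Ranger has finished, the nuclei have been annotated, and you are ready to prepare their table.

1. Calculate per-probe means across all real nuclei, including zeros. A gene's probes can differ over a hundredfold, which totals conceal.
2. Consider dropping probes below 0.2 times their gene's highest mean, because they dilute an average. Share one list across runs to avoid batch effects.
3. Average each gene's remaining probes per nucleus, then normalize. With sums, a transporter carried by one probe can read threefold low.
4. Compare the ranking with default sums and flag disagreements, because this adjustment is not proven to improve accuracy.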